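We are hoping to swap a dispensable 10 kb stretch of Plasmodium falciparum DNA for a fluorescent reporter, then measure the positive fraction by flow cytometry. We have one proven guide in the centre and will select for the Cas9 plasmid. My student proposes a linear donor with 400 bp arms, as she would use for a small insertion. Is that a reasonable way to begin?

Have her build an 800 bp version too, because each arm will be 5 kb from the cut. In P. knowlesi, the edited share declines gently with distance. At 5 kb, 400 bp arms perform poorly, while 800 bp arms leave about half of the survivors edited. You cannot assume this carries over to P. falciparum. Compare both linear donors at those boundaries with the same guide and parasite batch. Measure after recovery from selection, as unintegrated donor can fluoresce earlier. Take the better donor forward, and genotype clones for integration and loss of the stretch.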